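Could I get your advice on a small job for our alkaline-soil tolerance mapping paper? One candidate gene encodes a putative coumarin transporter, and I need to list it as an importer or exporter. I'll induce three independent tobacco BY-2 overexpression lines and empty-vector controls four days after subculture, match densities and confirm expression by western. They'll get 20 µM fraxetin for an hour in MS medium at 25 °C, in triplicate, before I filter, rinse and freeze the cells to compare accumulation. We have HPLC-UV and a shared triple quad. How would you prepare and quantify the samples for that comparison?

The preparation depends on what fraxetin will have become after an hour inside a tobacco cell. BY-2 cells readily glucosylate hydroxycoumarins and store the products in the vacuole, so much of what enters may end up as fraxin or related conjugates. Free fraxetin could then be a small remainder, governed as much by metabolism as by transport. An importer might raise total uptake considerably while barely changing that peak, so the conjugates need counting too.

Sensitivity is less troubling. If 100 mg of cells merely equilibrated with 20 µM, they would hold about 2 nmol, or roughly 10 µM in a 200 µL extract. That is comfortable for UV detection, so you shouldn't need the triple quad. Fraxetin can also react with the iron in MS, but all lines share that medium, making a reversed ranking unlikely. Carryover on the filter should be small and similar after your rinse.

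I would weigh the frozen cells, grind them, and extract twice in 80% methanol containing 4-methylumbelliferone as an internal standard. Evaporate the pooled supernatants, redissolve in acetate buffer at pH 5, and digest with β-glucosidase at 37 °C for about two hours. Stop with methanol, spin, and run on C18 with an acidified water and acetonitrile gradient, reading near 340 nm. Resolve fraxetin from scopoletin, which tobacco makes itself, and report total fraxetin per gram fresh weight against a standard curve.

As the single check, take fraxin spiked into untreated cell extract through the digestion, alongside an unspiked portion. Near-complete molar recovery as fraxetin shows that the enzyme works and the product survives, while the unspiked portion reveals any background.

List the candidate as a putative importer if hydrolysed totals are consistently above empty vector across the three lines, or an exporter if they are consistently below. No difference leaves the direction unassigned. I can't predict the exact conjugated fraction, but I think it very likely to be large enough to justify hydrolysing every sample before HPLC-UV.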